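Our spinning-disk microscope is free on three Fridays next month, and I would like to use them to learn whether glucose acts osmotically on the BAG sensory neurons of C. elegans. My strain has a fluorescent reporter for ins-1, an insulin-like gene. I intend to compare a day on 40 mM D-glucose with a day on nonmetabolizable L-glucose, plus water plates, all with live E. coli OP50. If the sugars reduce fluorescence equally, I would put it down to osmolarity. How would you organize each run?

Add a fourth set of plates containing 40 mM sorbitol, a sugar alcohol. In worm BAG neurons, a day on 40 mM L-glucose lowers the ins-1 reporter, as D-glucose does, but equimolar sorbitol does not. All three add about the same osmolarity, so agreement between your two sugars would lead you to the wrong explanation.

1. On Monday, spread 400 µL of water or of 1 M D-glucose, L-glucose or sorbitol on each 10 mL plate. This gives about 40 mM solute. Dry the plates for 24 hours.
2. On Tuesday, seed them with OP50 and leave them at room temperature for two nights.
3. On Thursday, distribute mid-fourth-stage larvae among all four conditions and hold them at 20°C for 24 hours.
4. On Friday, image every group with identical settings.
5. After the three runs, estimate the difference between each glucose and water, and between each glucose and sorbitol, with confidence intervals. Make those direct comparisons even if sorbitol is not significantly different from water, since noisy measurements could produce that result too.

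Expect L-glucose to fall below both water and sorbitol. That pattern means it has an effect beyond osmolarity and must not be subtracted as background. Should all three solutes give a similar drop in your hands, suspect osmolarity and confirm it with a chemically unrelated solute. If only D-glucose acts, L-glucose is an adequate control for that readout and dose. If sorbitol is ambiguous, an unrelated solute is the first thing to try.

D-glucose lowers this reporter on dead bacteria as well. If you suspect that the live lawn is using up your solutes, try all four conditions on OP50 killed at 65°C for 40 minutes.

Book enough microscope time for four groups each Friday, and use sorbitol as your osmotic reference.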